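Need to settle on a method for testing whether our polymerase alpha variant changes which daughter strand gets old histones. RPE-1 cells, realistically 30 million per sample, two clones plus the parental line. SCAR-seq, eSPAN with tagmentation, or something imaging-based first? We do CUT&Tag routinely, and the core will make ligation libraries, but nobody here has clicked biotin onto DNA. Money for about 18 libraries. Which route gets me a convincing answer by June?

I'd use tagmentation eSPAN, which suits your cell numbers and replaces click chemistry with BrdU immunoprecipitation. Imaging won't readily distinguish leading from lagging strands.

1. Follow the published transposome loading and oligo replacement, since standard CUT&Tag loses strand identity.
2. Pilot one to two million cells with a 30 to 40 minute pulse of 50 µM BrdU, checking enrichment over a no-BrdU control by qPCR.
3. Sequence H4K20me2 (old histones), H4K12ac (new) and BrdU input from all three lines in duplicate, making 18 libraries. Analyse the first nine before continuing.
4. Average around initiation zones from published RPE-1 OK-seq. Opposite shifts in the two marks in both clones would be convincing.

If the pilot still fails after six weeks, switch to SCAR-seq with pooled harvests and your core's ligation.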